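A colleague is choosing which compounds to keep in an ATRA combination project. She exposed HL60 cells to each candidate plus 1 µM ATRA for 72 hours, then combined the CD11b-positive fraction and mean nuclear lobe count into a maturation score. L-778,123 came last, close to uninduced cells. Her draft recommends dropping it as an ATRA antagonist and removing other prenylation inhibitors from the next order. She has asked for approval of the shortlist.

Keep L-778,123 on the shortlist until it has been rescored by granulocytic mRNA. While present, it lowers surface CD11b and prevents lobulation in HL60 cells that are still differentiating. Both halves of the score are compromised, so the ranking cannot establish antagonism.

Collect Day 3 RNA from cells given nothing, compound alone, ATRA with vehicle, or both agents. Normalize ITGAM, ITGB2 and JAML to a verified stable reference, and express each as 2^(−ΔΔCt) relative to untreated cells. Withdraw the claim of a block if the combination tracks ATRA and rises well beyond both uninduced controls. Retain it only if induction fails in living cells. Growth arrest cannot settle this, because the compound stops proliferation by itself.

For confirmation, remove both agents from parallel ATRA cultures after 24 hours. A 1 µM pulse may be insufficient, so restore ATRA to both if the vehicle arm fails to mature. Expect surface markers and respiratory burst to develop without lobes.

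These findings concern one inhibitor in one line, so check each related compound's negative result by mRNA before discarding it.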